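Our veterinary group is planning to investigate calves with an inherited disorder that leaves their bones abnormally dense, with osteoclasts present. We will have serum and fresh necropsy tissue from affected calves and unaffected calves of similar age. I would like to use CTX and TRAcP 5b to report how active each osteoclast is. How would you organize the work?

The customary approach is to divide CTX by TRAcP 5b, but neither number is a safe guide here. Dense-boned mice can show about two and a half times normal CTX with osteoclasts that scarcely resorb mineral in a dish. Bench experience also shows that silencing Snx10 cuts both resorption and TRAP secretion, so the denominator might shift with the defect. The mismatch is known from mice, and you should check for it in cattle.

Measure CTX in about six calves per group. Differentiate matched numbers of their precursors on bone slices, taking them from spleen in every calf if bone has replaced the affected marrow. Slices will cover collagen digestion faults that mineral coatings can miss. Compare pit volume per osteoclast, repeating any run in which control cells barely resorb. This gives direct evidence of cell capacity, without being a validated diagnostic test for calves.

With normal pits, use CTX only in combination with bone histology. With osteoclasts that form but resorb poorly, report an osteoclast defect even if CTX is high.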